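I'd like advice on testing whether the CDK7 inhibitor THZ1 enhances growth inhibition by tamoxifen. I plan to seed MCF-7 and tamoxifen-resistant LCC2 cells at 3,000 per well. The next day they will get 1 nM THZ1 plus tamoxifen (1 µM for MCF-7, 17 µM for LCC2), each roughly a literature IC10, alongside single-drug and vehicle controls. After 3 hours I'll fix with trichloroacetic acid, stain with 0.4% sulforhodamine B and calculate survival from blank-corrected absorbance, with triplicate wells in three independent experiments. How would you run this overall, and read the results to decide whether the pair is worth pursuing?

Trichloroacetic acid fixes the protein present in the well, and sulforhodamine B stains it whether the cells were dividing, arrested or beginning to die. A difference therefore needs time to accumulate. With a doubling time of roughly 30–40 hours, controls gain only about 5–7% in mass over three hours. Even immediate, complete arrest would read as about 95% survival, and an IC10 effect would be invisible. THZ1 can begin binding CDK7 in that interval, but its effects on cell mass, like those of oestrogen receptor blockade, take days.

Tamoxifen also does more than block its receptor. It is a lipophilic amine that can disturb membranes and lysosomes at 17 µM, especially in low serum. Injured LCC2 cells could then detach during fixation and washing. This should be modest if the dose really is an IC10 in this medium, but any large loss at three hours would suggest acute toxicity. The solvent is unlikely to matter when matched and kept near 0.1%, and medium-containing blanks account for serum protein precipitated by the acid.

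As planned, all groups will probably read close to 100%, even if the combination works. Fixation should move to about 72 hours, with a second plate at five or six days, provided controls remain subconfluent. A plate fixed at dosing will distinguish slowed growth from net cell loss. Each drug should first be titrated under those conditions, with serum and oestrogen content held constant, followed by a small dose matrix around the measured IC10 to IC50. The combination can then be compared with the product of the single-drug surviving fractions: two drugs each leaving 90% predict 81% if they act independently. Survival consistently well below that prediction, for example 60–65%, with support at neighbouring doses, would justify pursuing the pair. A negative three-hour result would be no reason to drop it.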